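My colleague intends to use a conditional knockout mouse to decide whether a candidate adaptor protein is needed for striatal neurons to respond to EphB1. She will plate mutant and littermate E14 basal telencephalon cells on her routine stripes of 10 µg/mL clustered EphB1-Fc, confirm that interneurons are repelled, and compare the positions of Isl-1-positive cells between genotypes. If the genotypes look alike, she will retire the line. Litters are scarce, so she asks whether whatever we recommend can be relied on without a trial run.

The plan could retire a useful line. Normal striatal neurons spread evenly on her coating, so mutants would have no preference to lose. Interneuron repulsion gives no assurance about the dose that striatal cells need.

She should proceed as follows.

1. Keep 10 µg/mL EphB1-Fc with 30 µg/mL fluorescent anti-human IgG, and add 50 µg/mL with 80 µg/mL, at which most normal striatal neurons lie on the stripes. Both amounts must rise, since their separate roles are unknown.
2. Give each preclustered mix an Fc-only counterpart of equal molarity and antibody content, for both genotypes.
3. Coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, seed 750 cells/mm² and fix at two days.
4. Obtain area-corrected counts for Isl-1-positive and Isl-1-negative cells separately, because their opposite responses can cancel.
5. Compare genotypes only where littermate striatal cells accumulate and Fc controls are even. Shifted controls suggest a coating artefact.
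6. For cells that stay even on both coatings, report no preference at those doses and compare Src phosphorylated at tyrosine 418 on and off stripes before discussing loss of detection.
7. Support any claim about stopping with a separate motility test, such as explant outgrowth by cell type in 5 µg/mL soluble EphB1-Fc versus Fc alone. Even reduced migration would not explain the accumulation.

Without a trial, she can rely on the routine coating being unsuitable for this positional comparison, and on the need for matched controls and separate scoring. The higher mix is also known to work for normal cells of this kind. It is not a known optimum, however, and its margin above threshold is unknown. Nothing here predicts the mutant's behaviour.

She can check her own coating within the first real experiment, using the littermates. She should run both doses on that litter and keep the line until she has a comparison in which the littermate cells accumulate.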